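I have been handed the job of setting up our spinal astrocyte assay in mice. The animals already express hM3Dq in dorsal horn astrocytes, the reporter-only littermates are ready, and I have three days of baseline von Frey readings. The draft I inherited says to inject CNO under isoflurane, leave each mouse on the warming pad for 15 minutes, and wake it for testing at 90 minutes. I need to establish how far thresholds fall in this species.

The direction of this response appears to depend on touch and movement during the first minutes of activation. With them, nociceptive synapses strengthen, and without them they weaken. Those anesthetized minutes could therefore erase the hypersensitivity, however alert my mice are later. I will habituate them, inject awake, release immediately, and film 15 minutes of activity, comparing changes from baseline against CNO-treated littermates. I am extrapolating from male rats, so I will pilot awake and anesthetized dosing side by side before believing that mice do not respond.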